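Seeing no ring in a FLAG-tagged peptide, I would have declared the ring-forming enzyme ProcM inactive. I'd have been wrong, since the same enzyme can work when HA replaces FLAG, possibly because HA is less charged. What I take from this reading is that a tag belongs to the molecule under test.

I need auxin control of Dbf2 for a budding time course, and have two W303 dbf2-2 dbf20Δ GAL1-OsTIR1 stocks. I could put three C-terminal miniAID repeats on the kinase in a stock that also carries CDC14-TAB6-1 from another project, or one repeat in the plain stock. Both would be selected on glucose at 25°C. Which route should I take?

Both routes lengthen a protein that is already faulty and has no understudy. Added residues can get in the way of working contacts, leaving a marginal protein inadequate. The degron is my FLAG, Dbf2-2 is the peptide, and the missing product would be a living colony. In the plain stock I'd get no correct clones, and might blame my transformation.

Unlike the peptide, this kinase isn't rescued by the obvious tag swap. One repeat kills dbf2-2 dbf20Δ cells just as three do, before any induction, probably through lost activity. So I'll take the first route. CDC14-TAB6-1 dominantly bypasses part of Dbf2's downstream job and keeps the three-repeat strain viable, while galactose plus auxin still prevents proliferation. I'll sequence the stock, tag it, and use its untagged parent as my budding control.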